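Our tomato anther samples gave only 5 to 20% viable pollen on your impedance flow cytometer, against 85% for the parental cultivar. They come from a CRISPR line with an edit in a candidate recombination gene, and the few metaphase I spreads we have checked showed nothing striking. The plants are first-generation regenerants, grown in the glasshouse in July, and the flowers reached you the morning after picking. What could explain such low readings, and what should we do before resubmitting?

Our first suspicion is heat or transport damage, unless the parental flowers were grown, picked and shipped alongside yours. If they were, tissue culture effects and the edit itself move to the top.

- Heat is a common cause in July. Days above about 32°C or nights above about 22°C during the two weeks before flowering damage tomato pollen, as can a warm, damp journey. Check your logs and resample after two to three cooler weeks.
- Tomato regenerants are often tetraploid or otherwise poorly fertile. Check leaf ploidy by flow cytometry or guard cell chloroplast counts, and retest diploid progeny.
- The edit could be responsible, since a few metaphase I spreads can miss occasional univalents or later fragmentation. Score about 50 cells, plus anaphase I and tetrads.

The quickest check is to test fresh pollen from both lines on site with fluorescein diacetate or a germination assay. Good fresh pollen implicates transport or our preparation, while many small, empty grains indicate a developmental failure.

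For resubmission, send three to five newly opened flowers per plant, picked in the morning and kept dry and cool but unfrozen, ideally arriving that day. Include the parent and an unedited regenerant from the same bench. The decisive test is whether low viability follows the edit among next-generation siblings, so save seed now, backcrossing with parental pollen if selfing fails.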